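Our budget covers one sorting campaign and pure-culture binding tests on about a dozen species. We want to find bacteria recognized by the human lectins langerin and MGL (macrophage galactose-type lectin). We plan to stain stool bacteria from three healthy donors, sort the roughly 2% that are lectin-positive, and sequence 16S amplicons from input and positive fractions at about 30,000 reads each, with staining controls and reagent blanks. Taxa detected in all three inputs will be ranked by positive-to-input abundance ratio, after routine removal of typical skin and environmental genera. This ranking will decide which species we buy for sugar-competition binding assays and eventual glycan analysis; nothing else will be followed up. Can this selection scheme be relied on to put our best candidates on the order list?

Your staining controls and blanks address background signal, and the sugar-competition assays will expose binding that isn't carbohydrate dependent. A purchased strain may lack the glycans of its stool relative, and 16S may not resolve species, but those mistakes will at least show up in testing. Candidates discarded before ranking will never be seen again, so the filters deserve the closest look.

With 2% of cells sorted, the greatest possible enrichment is about 50-fold, and any taxon approaching it must make up no more than about 2% of the input. A fully stained taxon at 0.1% gives about 30 input reads and 1,500 positive reads, which is easily measured. At 0.003%, it gives about one input read and 45 positive reads, and has only about a one-in-five chance of appearing in all three inputs. Your rule thus loses rare binders and makes borderline ratios noisy. Still, it leaves many shared taxa measurable, and favouring those is defensible when you can buy only a dozen.

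Removing skin and environmental genera is harder to defend. That shortcut assumes these organisms are contaminants or irrelevant, yet langerin is expressed on Langerhans cells in the epidermis and mucosa, and MGL on dendritic cells and macrophages, including those in the dermis. Skin bacteria are among the organisms these lectins naturally meet. Staphylococci, for example, can decorate their wall teichoic acids with N-acetylglucosamine or N-acetylgalactosamine, sugars that suit langerin and MGL respectively. Such genera can also be real minor constituents of stool, and your aim is to find recognized bacteria, whatever their usual habitat. The filter would delete them even if they topped the ranking in every donor. Contamination could inflate their ratios in a small sorted fraction, but your blanks can assess that, whereas a genus name cannot.

As written, then, the scheme risks excluding some of your best candidates. Keep the sorting campaign, but drop the blanket genus removal and exclude sequence variants only when your own controls implicate them. Before ordering, also consider taxa well represented in all three positive fractions that failed only the input-detection rule.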